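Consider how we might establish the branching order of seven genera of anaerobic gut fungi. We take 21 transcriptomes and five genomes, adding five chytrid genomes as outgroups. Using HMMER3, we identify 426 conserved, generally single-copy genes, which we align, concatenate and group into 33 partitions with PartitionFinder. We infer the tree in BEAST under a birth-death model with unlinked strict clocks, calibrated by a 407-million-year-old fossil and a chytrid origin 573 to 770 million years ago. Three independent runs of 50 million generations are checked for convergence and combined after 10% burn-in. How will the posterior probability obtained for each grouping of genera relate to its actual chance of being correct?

Think of what one of your genes has lived through. It passed through ancestral populations as competing alleles, and if genera split in quick succession, it may have sorted differently from its neighbours. It then changed at different speeds in different lineages, drifting towards the very AT-rich composition of gut fungi. When you concatenate it, you require it to share one history with 425 other genes, and its partition's strict clock imposes one rate across gut fungi and chytrids alike.

Those mismatches could make the branching order depend on the method. They would have to rival the true signal, which is unlikely on long internal branches but quite plausible on short ones, and at a root placed using distant outgroups. With this many sites, even a slight systematic preference drives the posterior towards 1. Three converged runs only show that you sampled the same model consistently.

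Expect posteriors near 1.0 almost everywhere, overstating the chance of correctness for short, deep branches. Well-separated groupings are probably right, but the posterior won't distinguish them from fragile ones, and no simple correction exists. Check gene and site concordance, a coalescent species tree, and clock-free analyses with site-heterogeneous models, and report groupings that change as unresolved.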